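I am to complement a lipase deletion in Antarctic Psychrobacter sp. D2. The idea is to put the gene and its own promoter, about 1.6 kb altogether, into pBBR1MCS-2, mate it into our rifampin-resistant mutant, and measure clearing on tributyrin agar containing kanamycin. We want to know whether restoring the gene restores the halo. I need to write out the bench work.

The backbone would give me pause in an untried Psychrobacter, since there are anecdotal failures of pBBR1MCS-2 in the genus and outcomes aren't the same from lab to lab. But this is D2, where the plain vector works for complementation. I have no reason to build a shuttle or delay cloning for a pilot. My usual empty-vector control will confirm that it behaves in my hands.

1. I'll amplify the gene with its promoter, clone it into pBBR1MCS-2 in E. coli, and sequence the insert.
2. I'll grow the mutant and its rifampin-resistant parent for a day in LB at 22 °C, and prepare fresh donor and helper cultures.
3. I'll mate the construct into the mutant, and the empty vector into both mutant and parent, for two days on LB agar at 22 °C. No-donor and no-recipient controls will go alongside.
4. I'll select for about three days on 20 µg/ml kanamycin and 50 µg/ml rifampin. Both controls should stay clear.
5. I'll restreak colonies, confirm their identity and genotype by PCR, and recover the plasmid for a digest to check the insert.
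6. I'll spot equal densities of all three strains on tributyrin agar, using three independent clones of each, and measure halo width beyond the colony edge. Kanamycin stays in the starter cultures and the assay plates.

If the construct brings back the halo and the empty vector doesn't, I can attribute the defect to the missing lipase gene. The parent will show me how complete the rescue is. I'm ordering the primers today and going ahead with plain pBBR1MCS-2.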